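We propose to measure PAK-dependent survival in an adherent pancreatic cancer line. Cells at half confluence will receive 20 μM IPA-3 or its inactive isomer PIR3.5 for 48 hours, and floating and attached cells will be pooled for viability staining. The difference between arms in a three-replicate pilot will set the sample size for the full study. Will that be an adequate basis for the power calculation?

The calculation inherits a baseline that is assumed to do nothing. If a comparator drives the outcome the same way as the treatment, the difference shrinks, and replication only measures the wrong quantity more precisely. Assays of particle capture by bacteria suffer in this way: blank particles lacking the target protein can be the stickier ones, probably through sugar binding, so capture is understated.

Should PIR3.5 harm these cells, the pilot could demand needless replicates or suggest abandoning a real effect. It kills about three times as many HL-60 leukemia cells as IPA-3 does, though whether it harms this adherent line needs testing.

Please validate it in the pilot, comparing untreated cells and vehicle with both compounds at 5, 10 and 20 μM. Use the final study's density, which can affect IPA-3 accumulation. If PIR3.5 kills substantially, calculate power from IPA-3 versus vehicle, draw no conclusion about mechanism, and budget for an unrelated PAK inhibitor and genetic depletion.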